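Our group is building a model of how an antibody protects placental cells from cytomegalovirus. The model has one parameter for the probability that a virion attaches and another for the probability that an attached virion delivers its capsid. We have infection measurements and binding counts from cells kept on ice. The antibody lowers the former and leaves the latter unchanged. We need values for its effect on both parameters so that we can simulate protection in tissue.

Estimate both effects from cells inoculated at 37°C, measuring retention and penetration separately. The reason follows from how the counts arise.

Suppose N virions are offered per cell. A fraction t tethers, a fraction s of those becomes stably held, and a fraction p of those penetrates. Counts on ice may reflect only N × t. Warm counts approximate N × t × s, and delivered capsids approximate N × t × s × p.

Dividing treated by control values gives A for t × s and P for p, so relative delivery is about A × P. Cold data can omit s entirely. If the antibody halves s, setting A to one makes your fitted P twofold too small.

Pretreat virus for two hours at 37°C, inoculate warm cells for 20 minutes, and fix after 100 more in medium with unchanged treatment. Obtain A from all surface and internal particles. Obtain P from the fraction of dual-labeled virus capsids lacking envelope signal.

If infection falls well below A × P, leave the remainder unassigned. This account of the cold assay is plausible but unproven, so compare both temperatures and check early samples for degradation.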